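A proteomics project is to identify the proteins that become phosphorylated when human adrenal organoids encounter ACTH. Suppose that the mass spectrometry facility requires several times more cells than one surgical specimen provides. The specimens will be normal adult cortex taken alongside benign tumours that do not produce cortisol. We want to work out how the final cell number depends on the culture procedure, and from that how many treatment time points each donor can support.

Start with N₀ cells. During each round of culture they multiply by a factor g, and a fraction r is recovered at passaging. After k rounds, the yield is N = N₀ × (g₁r₁) × … × (gₖrₖ). A round adds material only if its product gr exceeds one.

The customary choice, Matrigel embedding, performs badly on this product. Adult human adrenocortical cells grow adherently in it, and most are lost at passaging. Whether weak stem cell proliferation or poor retrieval of attached cells is responsible remains unsettled, but the remedy is the same. In matrix-free suspension, the cells assemble into ACTH-responsive, cortisol-secreting organoids that expand through passaging.

The number of useful rounds is also limited. Suspension cultures grow rapidly until about passage three and then slow markedly, so extrapolating the early gains overstates later yields.

If each sample needs m cells and each time point needs s samples, a donor supports N/(ms) time points, rounded down. Seed 30,000 cells per well in low-adhesion 24-well plates without matrix, count at every passage, and size the phosphorylation experiment to the yield at passage three.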